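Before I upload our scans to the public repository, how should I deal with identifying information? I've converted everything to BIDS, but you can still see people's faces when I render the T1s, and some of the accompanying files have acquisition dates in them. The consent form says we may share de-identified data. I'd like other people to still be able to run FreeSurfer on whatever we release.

Deface the structural scans and scrub the metadata on a copy, keeping the originals private.

- Use FreeSurfer's MiDeFace, or pydeface as an alternative, on every anatomical image. Avoid skull stripping, so that others can run recon-all normally.
- Remove dates from sidecars, scans.tsv and sessions.tsv, or shift them by a private per-person offset to preserve intervals.
- Check headers, filenames and free text for names, birth dates and hospital IDs. Assign fresh subject codes and group ages over 89.
- Leave out DICOMs, logs and old FreeSurfer folders, which can retain faces or identifiers.

Render every scan to confirm the face is gone and the brain intact, try recon-all on a few, and rerun the BIDS validator. Have your data protection office confirm the release, since public copies can't be recalled.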